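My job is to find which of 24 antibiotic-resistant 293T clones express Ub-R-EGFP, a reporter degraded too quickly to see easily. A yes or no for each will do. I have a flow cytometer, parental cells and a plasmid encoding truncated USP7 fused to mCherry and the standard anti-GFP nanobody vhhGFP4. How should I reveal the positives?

The fusion should light them up, but comparing a whole protein with its absence lumps its activity together with its physical presence. Indeed, USP7 tethered this tightly stabilizes the reporter almost as well dead as alive, which would wreck an inhibitor assay.

To be misled, though, I'd have to attribute the glow to catalysis, and I'm asking only whether the reporter is made. Neither ubiquitin removal nor passive protection can produce EGFP in a clone that makes none.

I'll transfect every clone and the parental cells with the plasmid as it is, gate on mCherry-positive cells, and keep the clones whose EGFP clearly exceeds the parental level.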